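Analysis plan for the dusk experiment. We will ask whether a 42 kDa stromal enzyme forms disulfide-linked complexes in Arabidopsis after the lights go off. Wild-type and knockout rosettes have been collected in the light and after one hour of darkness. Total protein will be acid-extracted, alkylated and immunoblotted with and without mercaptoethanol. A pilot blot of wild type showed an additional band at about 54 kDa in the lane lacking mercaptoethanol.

We will provisionally attribute the 54 kDa band to the Rubisco large subunit if it matches that protein's position and shape on a total protein stain. Omitting reductant can raise nonspecific signal there, so neither loss on reduction nor a plausible mass will count as proof of a complex. Because evidence for this effect is limited, we will test it by running unreduced knockout and wild-type extracts side by side. Persistence in the knockout will classify the band as off-target. We will pursue partners only after showing that it contains the enzyme.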